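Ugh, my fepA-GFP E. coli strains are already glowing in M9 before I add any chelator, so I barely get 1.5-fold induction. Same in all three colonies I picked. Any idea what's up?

Your cells are most likely already iron starved. Standard M9 has no added iron, so fepA is largely derepressed before the chelator goes in.

Add 10 to 20 µM fresh FeSO4 to both the overnight and the assay medium, making the stock in dilute HCl so it doesn't oxidize. Dilute 1:100, grow to OD 0.2, then compare 0, 100, 200 and 300 µM 2,2'-dipyridyl over two to four hours. Iron in the overnight matters because leftover GFP takes several doublings to dilute out.

If they still glow with iron, check a promoterless control for background, then run qPCR on native fepA. If that responds normally, sequence the reporter's Fur box and move to a low-copy vector, since extra copies can titrate Fur. If it stays high even without the plasmid, check the host's fur gene.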